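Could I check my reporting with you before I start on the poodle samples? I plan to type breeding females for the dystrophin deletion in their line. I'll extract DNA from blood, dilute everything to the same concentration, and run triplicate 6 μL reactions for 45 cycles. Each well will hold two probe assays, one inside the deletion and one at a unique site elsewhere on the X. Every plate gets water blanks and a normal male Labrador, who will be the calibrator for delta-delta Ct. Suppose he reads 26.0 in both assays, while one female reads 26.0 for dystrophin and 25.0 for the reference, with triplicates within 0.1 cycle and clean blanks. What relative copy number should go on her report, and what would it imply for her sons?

The obvious reading is a carrier. Her delta Ct is 1 and his is 0, giving a relative copy number of 0.5. A male calibrator works because both sites are on the X, so normal dogs of either sex give 1.0.

Could unequal assay efficiencies make a normal female look like this? Hardly. Her dystrophin Ct matches his at equal DNA input, so that assay's efficiency drops out. Even a reference running at 80% efficiency would only shift her ratio to about 0.56, and your triplicates are tight.

So report 0.5, a heterozygous carrier with one intact copy across two X chromosomes. Each son has a 50% chance of inheriting the deletion and being affected.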